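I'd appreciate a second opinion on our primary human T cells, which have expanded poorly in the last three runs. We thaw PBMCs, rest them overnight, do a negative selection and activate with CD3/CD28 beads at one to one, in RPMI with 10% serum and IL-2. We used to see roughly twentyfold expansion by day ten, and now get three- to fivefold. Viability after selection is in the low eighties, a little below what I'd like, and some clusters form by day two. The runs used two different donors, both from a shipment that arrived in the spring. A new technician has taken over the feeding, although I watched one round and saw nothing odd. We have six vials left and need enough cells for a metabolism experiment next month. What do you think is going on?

My best bet is that the spring shipment was damaged in freezing, transit or storage, since both donors share it and viability is already low before the feeding starts.

- Damaged cells can cluster yet expand poorly. Check the shipping and freezer records, thaw quickly into warm medium with DNase, and replace the stock if it fails the test below.
- Weak IL-2 or a new serum lot comes next. Use fresh IL-2 at about 100 IU/mL and proven serum, and vortex the beads well.
- Feeding errors can hide in a single observed round. Count every two days from day three, dilute to 0.5 million cells per mL, and replenish IL-2 for the full volume.

Thaw one vial alongside fresh or known good PBMCs, and grow each in current and fresh reagents, with you and the technician feeding duplicate wells. Check CD25 at 48 hours and compare counts on days five to seven. Poor growth confined to the spring cells implicates the shipment, while rescue by reagents or operator identifies those. If CD25 is low everywhere, replace the beads.

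Hold the other five vials and order backup cells now. Even if pooling vials from one donor gave you enough cells, I'd use a healthy batch, because poor expansion could distort the metabolism results.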